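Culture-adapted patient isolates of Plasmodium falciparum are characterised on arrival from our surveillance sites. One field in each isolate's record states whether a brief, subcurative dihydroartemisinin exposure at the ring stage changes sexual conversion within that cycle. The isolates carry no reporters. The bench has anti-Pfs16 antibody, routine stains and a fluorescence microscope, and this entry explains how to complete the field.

1. Fill in this field from gametocyte morphology. Pfs16 positivity can increase in drug-pulsed rings without a detectable increase in sexual development. This has little supporting data across lines, so check agreement for any isolate you stain.
2. Verify majority survival in an unblocked culture, because extensive killing distorts rates.
3. Expose rings to drug or vehicle on day 0, wash, and add N-acetylglucosamine to keep new generations out of the count.
4. Read both parasitaemias on day 1, before rupture, giving each arm its own denominator.
5. Read Giemsa gametocytaemia on day 4. Include only obvious D-shaped or elongated forms, since round cells may be damaged asexual parasites.
6. Enter 100 × day-4 gametocytaemia / day-1 parasitaemia, together with both raw values, so readers can see which changed.
7. Smear both arms again later, because treatment may delay gametocytes. Note that any it killed will be missed.
8. Log staining separately. If it is the only measure to increase, write "Pfs16 positivity increased; conversion not demonstrated."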